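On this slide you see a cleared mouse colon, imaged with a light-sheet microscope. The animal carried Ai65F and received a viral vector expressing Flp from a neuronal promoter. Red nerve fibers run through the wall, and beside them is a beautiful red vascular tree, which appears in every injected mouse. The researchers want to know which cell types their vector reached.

Ask first for an uninjected Ai65F colon, with reporter copies, processing and exposure matched. This reporter can make tdTomato in gut, bladder and tracheal vessels without Flp, so that tree is probably background, however reproducible. The evidence is thin, so check each organ yourself, and credit the vector only with labeling that controls lack. Then remember that darkness can mislead too. Flp labeling can capture most target cells in one tissue and miss most in another, so probe for vector transcripts before declaring any population unreached.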